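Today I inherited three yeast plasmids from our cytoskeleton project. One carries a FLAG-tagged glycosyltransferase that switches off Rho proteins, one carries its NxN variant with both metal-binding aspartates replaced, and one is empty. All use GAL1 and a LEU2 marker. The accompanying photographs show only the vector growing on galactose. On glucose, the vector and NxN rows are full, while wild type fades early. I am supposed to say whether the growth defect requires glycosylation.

Ordinarily I would score galactose and use glucose to check loading, but that assumes repressed GAL1 makes too little enzyme to matter. A few transferase molecules can modify a lot of Rho. The fading glucose row may therefore be the answer, while massive induction of a barely active NxN protein could explain the galactose result.

I will retransform, note colony sizes, and grow several isolates in glucose without leucine, avoiding raffinose because it could enrich suppressors. Starting from OD600 1.0, I will spot fivefold dilutions, 4 µL each, on both sugars for three to five days at 30°C.

If NxN again tracks the vector on glucose and wild type ends k spots earlier, I will report roughly 5^k-fold inhibition that supports dependence on glycosylation. Consistency across isolates will argue against misloading.

The evidence for this explanation is narrow, and NxN overload might act noncatalytically. I will check FLAG levels after brief induction and mutate another active-site residue. Renewed galactose growth with comparable protein would point to residual transfer.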